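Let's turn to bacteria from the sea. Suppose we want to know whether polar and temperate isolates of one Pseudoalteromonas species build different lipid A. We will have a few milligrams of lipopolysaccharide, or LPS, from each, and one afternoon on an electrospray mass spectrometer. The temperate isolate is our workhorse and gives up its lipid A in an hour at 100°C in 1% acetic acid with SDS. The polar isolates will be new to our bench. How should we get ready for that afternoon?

You will be tempted to heat everything the usual way. But sharing a species name does not guarantee that two LPS samples cleave alike. Several Burkholderia pseudomallei strains yield to the usual treatment, while another takes 4% acetic acid and 4% SDS for four hours, perhaps because its core polysaccharide differs. Should anything similar occur in our marine bacteria, we would spend our milligrams and our afternoon on uncleaved LPS.

So the step that matters most is a gel. Take a little of each sample, including the workhorse, and heat it in 1% acetic acid and 1% SDS for an hour at 100°C. Load equal amounts, treated and untreated, for SDS-PAGE, and stain with silver. Smooth LPS gives an O-antigen ladder, and rough LPS gives a fast-running band. Cleavage makes these disappear.

What if the workhorse clears and a polar isolate doesn't? Double both acid and SDS to 2%, hold at 100°C for about four hours, and pull an aliquot every hour for another gel. If intact LPS is still there, repeat with both at 4% (w/v). You are letting this isolate show you how much it needs.

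Having pushed harder, you must ask whether you changed the molecule. Make an independent preparation, hydrolyze it in 1 M acetic acid, which is 6%, at 100°C for 1.5 to 4 hours, and compare spectra. Remember that both routes could damage it in the same way. That is why you also give the workhorse both the standard and the stronger treatment. Look for a drop of 80 daltons for phosphate, 131 for aminoarabinose, or the mass of an acyl chain. You don't want to mistake your own chemistry for adaptation to cold.

We will therefore run the gels first, keep the usual hour wherever it works, and give any remaining isolate just enough treatment to clear its intact LPS.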